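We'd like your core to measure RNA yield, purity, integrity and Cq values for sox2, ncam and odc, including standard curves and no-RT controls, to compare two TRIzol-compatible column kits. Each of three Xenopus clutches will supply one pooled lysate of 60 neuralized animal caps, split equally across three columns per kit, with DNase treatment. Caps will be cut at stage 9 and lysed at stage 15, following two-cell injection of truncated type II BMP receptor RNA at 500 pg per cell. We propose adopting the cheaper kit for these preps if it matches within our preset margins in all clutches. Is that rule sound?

Each clutch supplies one lysate divided among six columns, so both kits receive the same material, equivalent to ten caps per column. Differences in injection, dissection, staging and neural induction are mixed together before the kits ever see the sample.

Suppose the cheaper kit matches. Could an inferior column appear equivalent? Two saturated columns might give similar yields, but ten caps should contain at most a few micrograms of RNA, within ordinary column capacity. Genomic DNA could conceal poor RNA recovery in the qPCR, but DNase and the no-RT controls address that. Normalizing to odc could hide a general loss, yet you are measuring yield and the individual Cq values. Degradation or solvent carryover would have to escape the integrity, purity and amplification measurements together.

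Could both kits agree simply because the caps failed to neuralize? Blocking BMP signalling should induce sox2 and ncam by stage 15. If it did not, weak or absent neural signals beside healthy odc would be apparent, and the standard curves would show whether the values were quantifiable. Agreement between two blanks would therefore be hard to mistake for a match.

Now suppose the cheaper kit misses a margin. A poor clutch would not readily explain that, since its lysate also went through the other kit. One faulty column might, but three columns per kit will expose that scatter. Requiring success in every clutch could occasionally reject an adequate kit, which is a conservative error that merely leaves you paying the higher price.

Are three clutches enough? They would not establish equivalence for every tissue or input amount, but your decision concerns these preparations, and the test uses their actual yolk content, scale and target transcripts. Preset margins also prevent a merely nonsignificant difference from being counted as agreement.

Your rule is sound. Run the comparison as proposed, and adopt the cheaper kit for these preps if it meets the margins in all three clutches.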